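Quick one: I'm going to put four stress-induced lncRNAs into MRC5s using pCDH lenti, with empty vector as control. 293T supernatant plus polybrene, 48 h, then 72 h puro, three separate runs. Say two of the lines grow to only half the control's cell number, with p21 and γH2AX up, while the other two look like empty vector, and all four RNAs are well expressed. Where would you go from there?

The first thing to consider is whether unequal virus doses could produce this pattern. Inserts can lower lentiviral titre, and with untitred supernatant a twofold difference in puromycin survivors is quite possible. That matters if cells are counted straight after selection. However, fewer survivors would not readily explain higher p21 and γH2AX in established, resistant cells, unless the cultures became very sparse or dying cells were still being sampled. Replating equal numbers of viable cells after selection removes this ambiguity.

The opposite concern is that heavy transduction or abundant foreign RNA stresses primary fibroblasts. For that to explain the result, the two active constructs would need to impose a much greater burden than the others. Empty vector usually packages at least as well as vectors with inserts, and the two well-expressed, inactive RNAs went through the same polybrene and selection. A general effect of delivery or overexpression is therefore unlikely, particularly when the same pair scores in three runs.

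The reasonable reading is that these two transcripts, when overexpressed, restrict MRC5 growth and engage a damage response, and both deserve follow-up. Start with an equal-seeding growth curve, EdU incorporation and a death marker to separate arrest from cell loss, then use SA-β-gal and lamin B1 to assess senescence. An early time course of γH2AX and 53BP1 foci, together with p53 or p21 knockdown, will help establish whether damage comes first and whether that pathway causes the arrest. Compare expression with the levels reached naturally under stress, and repeat near those levels with an inducible construct. The most informative next experiment is then to knock down each endogenous RNA during the inducing stress and ask whether arrest or damage signalling weakens, since that tests whether the cell normally uses it for this purpose.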